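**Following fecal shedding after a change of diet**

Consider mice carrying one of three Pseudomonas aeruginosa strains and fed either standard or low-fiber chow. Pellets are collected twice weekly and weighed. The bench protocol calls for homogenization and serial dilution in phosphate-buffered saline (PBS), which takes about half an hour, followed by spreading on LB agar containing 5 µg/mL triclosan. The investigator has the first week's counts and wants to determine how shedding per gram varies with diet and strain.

This protocol pairs two steps that are harmless separately but unreliable together. Cells held in PBS stay viable, yet many may then fail to grow on LB-triclosan. The deficit depends on strain and apparently on plating density, so it can distort both comparisons and cannot be removed with a constant factor. Treat the first week's counts as provisional.

For subsequent collections, keep the PBS and select on triclosan-free Vogel–Bonner minimal agar. Homogenize each pellet in 1 mL, dilute 20 µL into 180 µL serially, and plate several dilutions. Then calculate:

CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).

Alternatively, keep the triclosan plates and replace PBS with cool LB broth at every step, working promptly. This option still requires validation in feces.

Because the supporting evidence is limited, verify recovery locally. Put three independent cultures of each strain through the actual handling, and confirm that selective and plain LB plates give similar counts. Feces from uninoculated animals should show that background organisms are suppressed.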